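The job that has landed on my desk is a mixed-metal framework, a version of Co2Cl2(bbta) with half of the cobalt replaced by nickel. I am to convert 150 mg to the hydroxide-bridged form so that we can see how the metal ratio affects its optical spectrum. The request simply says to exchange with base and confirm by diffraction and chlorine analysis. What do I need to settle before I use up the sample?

The base comes first. I would normally reach for KOH, but in the all-cobalt framework it can leave significant Co(OH)2 beside the product. That rests on rather little diffraction evidence, and different labs get different outcomes, so I need patterns of my own. Whether a cobalt-nickel framework behaves the same way is unsettled. I'll assume it could shed either metal as hydroxide, which would add its own absorption to my spectrum.

The requested checks could mislead me if I read them casually. Chloride can leave and the framework peaks can persist with the impurity sitting right there. I have to look for the extra phase deliberately.

Ammonia largely avoids the problem in Co2Cl2(bbta), so it is the first thing to try. It may work by keeping hydroxide low, around 4 mM, or by carrying loose cobalt away as ammine complexes. The second possibility is my reason for not improvising with another weak base.

Since I have only one batch of an untried composition, I'll start with two well-washed, desolvated 25 mg portions, one for KOH and one for ammonia. The recipe is 100 mL of 1 M aqueous ammonia per 100 mg, so my pilot gets 25 mL. It will have three 24-hour soaks at room temperature, with filtration and fresh solution between them. Both portions then get three days in water, changed each day, until pH paper says they are no longer basic. After filtering and a methanol rinse, I'll dry them at 160 °C under vacuum for 12 hours and keep them under nitrogen.

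I'll compare the patterns for cobalt, nickel or mixed hydroxide reflections, with cobalt fluorescence suppressed, knowing that our instrument may miss traces. Chlorine analysis will tell me whether the exchange finished. My working expectation is that the ammonia portion comes out crystalline, exchanged and without extra reflections. On that result, I'll put the remaining 100 mg through the ammonia route.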